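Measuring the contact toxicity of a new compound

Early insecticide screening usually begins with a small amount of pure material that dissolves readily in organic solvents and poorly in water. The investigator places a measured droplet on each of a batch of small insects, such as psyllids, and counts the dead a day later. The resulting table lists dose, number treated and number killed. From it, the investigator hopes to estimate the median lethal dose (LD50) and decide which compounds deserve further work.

Include 0.01% Tween-80, a nonionic surfactant, in every dose and control from the outset. Solvent alone seems sufficient when the solution is clear, but dissolving a compound does not ensure its delivery. Without surfactant, an active material may appear over ten times weaker than it otherwise would, or wholly inactive. Poor spreading and uptake on the waxy cuticle are the likely, though unconfirmed, explanation.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make the vehicle.
2. Dissolve the compound in the vehicle. The concentration in mg/mL equals the dose in ng divided by the droplet volume in nL.
3. Make serial dilutions in the same vehicle so that surfactant stays constant. Start with 300, 100, 33, 11 and 3.7 ng per insect, and recenter after a pilot.
4. Chill the adults and place 200 nL on each abdomen. Treat about ten per dose in each of three cohorts, giving controls the complete vehicle.
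5. Count deaths at 24 hours and confirm that control mortality is below 10%.
6. Calculate corrected mortality as (T − C)/(1 − C), where T and C are the treated and control proportions dead. Fit the dose–response curve and report the LD50 together with the vehicle.

Before declaring any compound inactive, test matched doses with and without surfactant, each against its own control. Activity confined to the surfactant groups shows that formulation was limiting. Only if both fail should you turn to other adjuvants or solvents, higher doses, synergists or injection.

The evidence for this practice comes from few compounds and species, and 0.01% is a working level that may not be optimal. In a new system, use the paired test to check both that the surfactant helps and that the insects tolerate it.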